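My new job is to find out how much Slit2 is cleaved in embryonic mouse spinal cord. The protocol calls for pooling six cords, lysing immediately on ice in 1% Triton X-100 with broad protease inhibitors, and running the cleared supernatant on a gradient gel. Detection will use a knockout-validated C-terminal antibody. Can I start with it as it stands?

Proteolysis during handling is everyone's first fear, but immediate cold lysis with inhibitors covers that reasonably well. I'm less comfortable that I'd be studying an extracellular protein while throwing away whatever doesn't dissolve. If one cleavage product holds on to insoluble material more tightly than the intact protein does, the extract exaggerates the intact share. With my only epitope on the C-terminal piece, losing that piece would have me reporting mostly uncut Slit2.

In fly embryos, a missing Slit C-terminal band is no measure of cleavage. Even there, labs disagree without knowing why: it may be clear near 80 kDa, or barely seen until collagenase reveals it near 40 kDa. For mouse I have only a suspicion, so I'll spend one pool checking.

I'll image the entire lane, since the fly sizes needn't carry over, and add an N-terminal antibody to detect cleavage independently. I'll extract the pellet in hot SDS. If the lysate lacks the fragment, I'll also dissociate tissue gently, save the medium, and try washed cells with and without about 1 mg/mL type VII collagenase for 20 minutes at room temperature, blotting every fraction. I'll read a new band as possible matrix retention only if the enzyme doesn't make it from soluble full-length Slit2.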